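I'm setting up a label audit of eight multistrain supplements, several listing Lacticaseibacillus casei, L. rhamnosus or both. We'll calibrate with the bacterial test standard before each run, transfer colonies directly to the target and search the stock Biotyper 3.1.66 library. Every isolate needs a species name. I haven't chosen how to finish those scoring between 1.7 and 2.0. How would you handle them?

Mass drift is the first thing people blame for low scores, but calibrating every run covers it.

What concerns me is treating a score band as one category. A score measures resemblance to a stored pattern. A moderate resemblance can be enough for a distinctive organism, yet mislead for one with near twins, probably because small differences in strain or preparation reorder the candidates. So the name and number have to be read together.

Your near twins are L. casei, L. paracasei, L. rhamnosus and L. zeae. A swap among them could make you report an undeclared species, miss a declared one, or pass an L. casei claim on the strength of a related name.

Low-scoring calls for most species are nearly always right. Pull out L. zeae at 1.7–2.0, which on your setup most likely means L. rhamnosus, along with any L. casei call, which can also conceal L. rhamnosus even just above 2.0. You wouldn't guess this from the library, where L. rhamnosus has thirteen spectra and L. casei one. The evidence is limited, so use it to order your tests.

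Look at the ranked matches and respot weak isolates with 70% formic acid. Then run an L. rhamnosus PCR validated to exclude L. zeae and L. casei. Use known L. rhamnosus as the positive control and the other three species as negatives. If the DNA is amplifiable but the test is negative, proceed to L. casei and L. paracasei assays, then housekeeping gene sequencing. If it is positive, confirm with an independent assay, enter the isolate as L. rhamnosus, and compare with the label.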